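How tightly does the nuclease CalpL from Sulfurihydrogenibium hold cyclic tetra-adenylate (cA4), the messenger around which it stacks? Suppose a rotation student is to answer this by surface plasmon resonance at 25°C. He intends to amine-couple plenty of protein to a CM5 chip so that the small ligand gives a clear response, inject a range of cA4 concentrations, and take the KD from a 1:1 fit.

That fit would make binding look about 50-fold weaker than it is. To see why, consider what removes ligand from the surface.

For response R, capacity Rmax and ligand concentration C, the 1:1 model is

dR/dt = ka·C·(Rmax − R) − kd·R, with KD = kd/ka.

It assumes that the ligand leaves unchanged. Densely coupled CalpL molecules, however, assemble with their neighbours into an active nuclease and cleave bound cA4. In the simplest description, cleavage followed by quick product release adds a second exit with effective rate constant kc:

dR/dt = ka·C·(Rmax − R) − (kd + kc)·R.

The equation has the same form, so the fit counts product release as dissociation and returns

apparent KD = KD + kc/ka.

There are two ways to remove the extra term. Separating the protein molecules prevents assembly, so the apparent KD falls with density and then levels off. This works whether or not crowding also affects binding of intact cA4. Replacing the 2′-hydroxyl needed for cleavage with fluorine also removes the term, and 2′F-cA4 accordingly has the same KD at every density. The procedure uses both.

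1. Confirm by HPLC that the 2′F-cA4 resists cleavage.
2. Couple CalpL at 1000, 500, 250, 125, 62.5 and 31.25 nM in pH 5 acetate to separate NHS/EDC-activated surfaces.
3. Block with 1 M ethanolamine, pH 8, for 7 min.
4. Run single-cycle kinetics with each ligand at eight concentrations rising threefold to 189 nM, using 120 s association and 600 s dissociation at 30 μl/min.
5. Subtract the reference surface and buffer blanks, fit 1:1, and plot KD against immobilisation level.
6. Dilute further if the cA4 value is still falling, accepting the smaller signal.

The student should expect the two ligands to agree on the sparse surfaces, and report that cA4 plateau with the 2′F-cA4 KD beside it.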